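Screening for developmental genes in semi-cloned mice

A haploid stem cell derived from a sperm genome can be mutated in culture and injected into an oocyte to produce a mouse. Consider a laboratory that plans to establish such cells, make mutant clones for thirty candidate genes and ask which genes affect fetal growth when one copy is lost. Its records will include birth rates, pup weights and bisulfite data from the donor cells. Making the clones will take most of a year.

A small pup implicates a gene only if the donor cell kept its paternal imprints, because loss of H19 and IG-DMR methylation also restricts growth. Such loss accumulates in serum, even with the Src inhibitor used in place of the MEK inhibitor of 2i. Clones made late can thus become false hits.

The remedy is to hold the inhibitors constant and limit serum to establishment. Feeders, CGP77675 (1.5 µM), CHIR99021 (3 µM) and LIF (1,000 U/mL) are present from the day of plating. Blastocysts grow out in DMEM with 15% fetal bovine serum, without which the outgrowths cannot be propagated. One or two passages later, the cells enter serum-free N2B27 and remain there, with periodic haploid sorting.

Every mutant and control clone is then bisulfite-sequenced at both regions, and only highly methylated clones are injected. Global methylation cannot replace this test. Litters are delivered by caesarean section so that stunted pups are counted. Because stability is documented for only a few lines, to around passage 60, unedited cells of matching passage are a useful control.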